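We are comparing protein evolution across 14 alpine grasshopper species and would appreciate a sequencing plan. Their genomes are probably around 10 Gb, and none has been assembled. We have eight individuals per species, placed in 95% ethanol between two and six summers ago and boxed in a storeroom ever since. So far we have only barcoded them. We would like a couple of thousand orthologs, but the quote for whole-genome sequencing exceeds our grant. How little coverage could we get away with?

Reducing coverage would leave you with scraps of genes, since nearly all those reads would be noncoding. Try transcriptomes from your boxed specimens first. RNA can survive years at room temperature in 95% ethanol, probably through dehydration, and overlapping fragments are enough for assembly. In spiders, such material can deliver roughly 90% BUSCO recovery and thousands of shared single-copy genes. That is plausible but unproven for grasshoppers, so take a few individuals, including your oldest, through this plan.

1. Put aside a voucher for each species. Blot another individual on filter paper and grind its entire body to powder in a tube over liquid nitrogen.
2. Isolate total RNA using 900 µl of TRIzol and 8 µl of glycogen carrier. Adult grasshoppers will need this scaled up.
3. Run a Bioanalyzer Pico chip and retain the extracts with the best size distributions. Many insects naturally cleave their 28S rRNA, so integrity scores can mislead.
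4. Make and amplify cDNA using a low-input kit, and build Nextera XT libraries.
5. Use a two-sided bead cleanup to retain 500–700 bp, then sequence 250 bp paired ends. Output equivalent to one HiSeq 2500 rapid lane is a reasonable starting budget for all 14.
6. Assemble with rnaSPAdes, cluster with CD-HIT at 90% identity, and predict coding regions from the longest transcripts. Discard food plant and microbial sequences.
7. Search curated insect OrthoDB groups with HaMStR at an E-value below 1e-20, and cross-check against de novo OMA groups. Build your tree from alignments of at least 200 amino acids with no more than 50% missing data.

Before committing the rest, count complete and fragmented BUSCOs separately, inspect coverage for 3′ bias, and subsample reads to see whether deeper sequencing would add genes. I cannot predict how many extractions will fail, so save spares. Move a species to DNA or fresh collection only after repeated failures.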